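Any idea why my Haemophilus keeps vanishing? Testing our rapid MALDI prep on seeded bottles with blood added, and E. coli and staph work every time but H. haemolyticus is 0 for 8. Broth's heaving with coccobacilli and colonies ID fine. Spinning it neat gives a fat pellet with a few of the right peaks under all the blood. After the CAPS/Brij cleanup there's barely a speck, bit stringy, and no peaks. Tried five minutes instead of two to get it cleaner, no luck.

Your cleanup is most likely lysing the Haemophilus. CAPS/Brij is strongly alkaline and can destroy some bacteria along with the blood cells, so their proteins wash away. The shrinking pellet and stringiness, probably released DNA, both fit, so five minutes would only make it worse. Lysis isn't established for this species, and losses vary between labs, so check first. Treat equal portions of a colony suspension with buffer or saline, process both, and compare Gram stains and spectra.

If only the buffer portion fails, I'd try these in order:

1. Switch to saponin at neutral pH. Start with 200 µL of 5% saponin per mL of broth for about 5 minutes, spin at 13,000 g for 2 minutes, and wash twice in saline and once quickly in water.
2. Skip detergent. Remove blood cells at about 150 g for 10 minutes, or use a serum separator tube, then pellet and wash the bacteria.
3. If you must keep CAPS/Brij, try 30 to 60 seconds or half strength, diluting and spinning immediately. Expect more residual blood.

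Finish with ethanol and formic acid/acetonitrile extraction, using about 10 µL each of acid and acetonitrile for a small pellet. Use freshly positive bottles, since older cells are more fragile, and run E. coli alongside.

Your fallback is a heavy chocolate agar subculture in CO2, tested after four to six hours. Before adopting any version, test each target species in seeded bottles, including H. influenzae, Neisseria and pneumococcus. Wall type doesn't reliably predict tolerance, and CAPS/Brij with filtration can lose both N. meningitidis and thick-walled Cutibacterium acnes.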